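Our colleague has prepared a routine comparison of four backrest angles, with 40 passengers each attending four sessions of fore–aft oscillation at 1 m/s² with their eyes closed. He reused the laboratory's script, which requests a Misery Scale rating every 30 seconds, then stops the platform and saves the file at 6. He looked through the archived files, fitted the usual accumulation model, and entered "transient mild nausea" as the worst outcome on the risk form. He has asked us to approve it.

Files like these are produced by a rule that ends observation at the same moment as the motion. Anything that happens while the passenger is being unbuckled goes unrecorded. Yet retching or vomiting can arrive within 30 seconds of a 6, including after a slow or stalled rise. Neither the archive nor the unused top of the scale supports his entry. We request these revisions.

He must first state whether vomiting is a tolerable outcome. If it is not, the script should trigger on any rating from 5 upward, or from 4 if he puts avoidance ahead of data, with no claim that either is proven protection. It must also accept spontaneous reports between prompts.

If he retains 6, he should expect about two thirds of passengers to reach it within an hour. For retching or vomiting, enrolment multiplied by a four-session risk of about a quarter gives ten people. For a lone session, the planning range is approximately 6–25%, and consent and cleaning should reflect its top end. Support for these rates is slight, and milder motion or older, less susceptible passengers could change them.

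The model must never be grounds for continuing a session. Its fast and slow pathways inevitably settle, so early fits can underestimate what follows. He should fit MISC = a·t^b against elapsed time t for every passenger, distrusting forecasts most where b is greater than 1, without treating the others as safe.

Shorter sessions can still serve his comparison. Closing score divided by duration describes a steady rise, and model fits need ratings up to at least 3 to say much about susceptibility.

Finally, he should run a pilot with logging extended into recovery, report cases per passenger and per session, and tighten the trigger as required. If all n passengers escape, he should still quote an upper risk of around 3/n.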